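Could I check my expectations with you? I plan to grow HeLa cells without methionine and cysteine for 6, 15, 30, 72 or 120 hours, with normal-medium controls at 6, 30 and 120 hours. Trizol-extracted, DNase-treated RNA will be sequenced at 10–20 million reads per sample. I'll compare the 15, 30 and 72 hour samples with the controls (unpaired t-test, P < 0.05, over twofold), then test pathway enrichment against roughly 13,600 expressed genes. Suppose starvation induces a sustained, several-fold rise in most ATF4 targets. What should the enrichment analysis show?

Once the medium changes, your cells begin running short of charged methionine and cysteine tRNAs. Within minutes to hours, GCN2 slows general translation and favours ATF4 production. Glutathione and S-adenosylmethionine fall, and division slows or stops. By 15 hours the response is established, and on your supposition it persists through 72 hours. A brief wash before Trizol gives little time to reverse it.

I would consider whether the cells survive to be measured, since cysteine withdrawal can cause ferroptosis. Removing methionine too tends to restrain that death by arresting growth, and sustained target induction implies that the harvested cells are still responding. Late losses could add other stress signatures without erasing this one.

Your choice of time points, test and cutoff could also shape the list. Pooling 15, 30 and 72 hours penalises transient responses, but it suits a sustained one. As a rough illustration, a fourfold rise with a standard deviation of 0.5 log2 units and three samples per group gives a t value near 5, above the required 2.8. Losing some borderline genes would hardly affect enrichment. The controls could matter if the 120-hour culture exhausted its medium and induced ATF4 itself, but it would have to approach the starved response to hide most targets, which is unlikely in fed, subconfluent cultures.

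You should therefore see clear enrichment of ATF4 and amino acid stress response genes among the upregulated set, and your expressed-gene background is appropriate. Depending on the database, the labels should include amino acid transport, serine and other amino acid biosynthesis, tRNA aminoacylation and the unfolded protein response, driven by genes such as ASNS, PSAT1, SLC7A11, CHAC1, TRIB3 and DDIT3. The unfolded protein label can reflect shared ATF4 targets without ER stress. Cell cycle and replication terms will probably appear among the downregulated genes.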